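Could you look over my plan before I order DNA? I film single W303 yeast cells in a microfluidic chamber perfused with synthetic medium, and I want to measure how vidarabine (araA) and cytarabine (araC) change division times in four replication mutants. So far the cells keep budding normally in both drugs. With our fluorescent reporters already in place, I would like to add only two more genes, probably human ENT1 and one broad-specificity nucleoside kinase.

Movies of that strain could make a mutant look araA-tolerant when it had barely activated the drug. In a chamber, as on agar, the main obstacle on suitable medium is the first phosphorylation. Deoxycytidine kinase (DCK) handles araA poorly, and yeast's adenosine kinase does not fill the gap.

Spend your two genes on human adenosine kinase (ADK) for araA and human DCK for araC, integrated together at LEU2. Perfuse defined medium lacking thiamine, adenine, uracil and leucine, in which native uptake suffices. Repair any ade2 or ura3 defect first.

Titrate each drug from around 10–20 μM on the engineered parent, a kinase-free strain and a Pol δ proofreading mutant carrying both kinases. Plate doses may not transfer to continuous flow, so choose one that slows the proofreading mutant while sparing the parent. Blot for both kinases in your four mutants, since unequal expression could itself change division times under drug. Add ENT1 only if the response stays weak despite confirmed expression.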